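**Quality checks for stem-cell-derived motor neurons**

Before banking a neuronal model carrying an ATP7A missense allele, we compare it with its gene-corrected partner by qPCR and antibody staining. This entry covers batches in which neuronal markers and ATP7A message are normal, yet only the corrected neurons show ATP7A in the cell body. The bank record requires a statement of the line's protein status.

1. Leave the status open for now. Native ATP7A shows up mainly when packed into the trans-Golgi network, so dark neurons may hold a normal amount distributed thinly. With normal message, suspect this before breakdown.
2. Co-stain for the Golgi after bathocuproine disulphonate treatment and, in separate wells, after copper loading. Chelation favours Golgi residence, while loading shows what dispersal looks like in corrected cells.
3. If the mutant stays dark, always run a Western blot with corrected and ATP7A-deleted cells. Our expectation comes from a few fibroblast lines, and only a measurement of total protein will tell whether it holds in neurons.
4. For a normal band, enter "expressed, not Golgi-concentrated". Name no other compartment, because that takes fractionation or surface labelling.
5. For a weak band, verify the transcript level and sequence RT-PCR products across the variant exon, as skipping can leave total RNA unchanged.
6. If both are normal, blot 30 °C and 37 °C cultures together. A gain at the lower temperature supports defective folding.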